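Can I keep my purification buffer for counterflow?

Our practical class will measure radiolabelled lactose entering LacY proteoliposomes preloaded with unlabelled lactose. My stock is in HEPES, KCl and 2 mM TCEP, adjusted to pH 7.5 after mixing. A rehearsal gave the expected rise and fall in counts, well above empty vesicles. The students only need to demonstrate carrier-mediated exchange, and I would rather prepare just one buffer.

Best answer: Your buffer suits the job. An additive deserves suspicion when it is abundant and carries the chemical groups by which the substrate binds. That is why TCEP, a tricarboxylate, can block a succinate transporter at millimolar levels. LacY, however, recognises a neutral sugar through its hydroxyl groups and ring, so that resemblance is missing.

Keep the TCEP and run the class as rehearsed. Have students sample early enough to catch the overshoot, subtract the empty-vesicle counts, and include vesicles without preloaded lactose to show that the overshoot depends on exchange.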